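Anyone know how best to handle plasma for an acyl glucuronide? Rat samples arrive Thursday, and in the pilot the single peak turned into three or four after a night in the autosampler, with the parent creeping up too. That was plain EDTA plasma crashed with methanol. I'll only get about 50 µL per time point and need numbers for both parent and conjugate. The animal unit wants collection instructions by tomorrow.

Chill the blood immediately, acidify the plasma to pH 3 to 4, and replace methanol with acidified acetonitrile. The extra peaks are almost certainly acyl migration isomers, and the rising parent is hydrolysis. Cold and acid slow both, while methanol can also form the methyl ester.

For the animal unit, assuming 50 µL of plasma, I'd write:

1. Collect blood into prechilled EDTA tubes, mix gently and place on wet ice.
2. Centrifuge within 15 minutes at about 2,000 g for 10 minutes at 4 °C.
3. Immediately transfer 40 µL of plasma into a cold tube containing 10 µL of 0.5 M citrate buffer, pH 3, and mix. If short, record the volume. Do not add this buffer to whole blood.
4. Freeze on dry ice, record collection and freezing times, and store at −80 °C.

Supply the tubes prefilled, and confirm the final pH with blank rat plasma before sending the instructions. If the 50 µL is whole blood, use 20 µL of plasma and 5 µL of buffer.

For analysis:

1. Thaw on ice and precipitate 20 µL with 80 µL of cold acetonitrile containing 1% formic acid and internal standards. Measure both analytes in one injection.
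2. Dilute the supernatant with 0.1% aqueous formic acid, avoid drying down, and keep the autosampler at 4 °C.
3. Use acidic mobile phases and resolve the conjugate from its isomers and the parent, since it can fragment to parent in the source.
4. Prepare separate parent and conjugate calibrators in identically acidified plasma, accounting for the 1.25-fold dilution. Without a conjugate standard, estimate it from the extra parent released by alkaline hydrolysis of a second aliquot.

Before Thursday, test plasma spiked with conjugate alone, fresh, after two hours on ice and after extraction and a night in the autosampler. If parent still rises in plasma, try an esterase inhibitor such as sodium fluoride, or have the unit precipitate it immediately with the acidified acetonitrile.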